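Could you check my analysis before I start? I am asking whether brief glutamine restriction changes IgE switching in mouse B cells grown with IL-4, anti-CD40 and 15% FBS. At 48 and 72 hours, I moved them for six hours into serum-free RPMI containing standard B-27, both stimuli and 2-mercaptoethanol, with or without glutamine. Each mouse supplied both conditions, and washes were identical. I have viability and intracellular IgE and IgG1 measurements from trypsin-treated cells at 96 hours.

The usual approach is to compare each restricted culture with its matched control, and its weakness is that both may share a deficient medium. Plain serum-free pulses remove the glucocorticoids that FBS supplies. This lowers IgE in the controls too, while nearly normal IgG1 makes everything look healthy.

Your pulse medium, however, contains standard B-27. That supplement includes corticosterone and sustains IgE switching through gaps like these, so you can use the ordinary paired analysis without extra steroid. Its albumin can complicate work with protein-binding drugs, but you are not applying one.

1. Gate live single cells consistently across both conditions.
2. Average any replicate wells within each mouse.
3. Subtract the IgE-positive percentage with glutamine from the percentage without it for each animal.
4. Report the mean difference and its paired 95% confidence interval.
5. Repeat the calculation for IgG1 and viability.

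Read any difference as an effect of glutamine restriction. Because switching is linked to cell division, check proliferation before claiming a direct effect on recombination.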